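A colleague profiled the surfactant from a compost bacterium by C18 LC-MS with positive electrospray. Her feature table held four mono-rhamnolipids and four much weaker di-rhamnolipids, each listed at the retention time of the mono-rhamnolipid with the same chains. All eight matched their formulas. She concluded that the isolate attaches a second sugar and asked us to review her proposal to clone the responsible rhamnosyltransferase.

The cloning should wait, because these data do not establish a di-rhamnolipid product. Mono-rhamnolipids can apparently gain rhamnose (146.0579 Da) during electrospray, giving ions with exactly the expected formula. Real di-rhamnolipids normally leave C18 before their mono counterparts, so the shared retention times are suspicious.

She should overlay the extracted ion chromatograms of each pair. Wherever the weak, heavier ion follows the same apex and shape and has no peak of its own, she should record one putative mono-rhamnolipid and a probable source artifact. Relabeling the lighter ions as fragments could erase her real products.

Since sugar loss also occurs, intensity cannot settle the direction. She should run both kinds of standard to confirm that her gradient resolves them and see which matches her peak. Pure mono-rhamnolipid at her sample's concentration will also show whether her source makes the heavier ion, a useful check because evidence for the addition is limited.

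If no separate di-rhamnolipid appears, this extract gives no grounds for cloning, although the isolate might make one under other conditions.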